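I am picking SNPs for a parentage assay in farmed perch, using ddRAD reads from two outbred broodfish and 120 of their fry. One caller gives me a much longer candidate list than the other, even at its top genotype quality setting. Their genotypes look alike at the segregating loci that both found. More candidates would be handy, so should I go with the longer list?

Those extras may be invariant positions with falsely called heterozygotes. Strict quality settings can let them through, and agreement at segregating loci never tests them.

Across each full list, calculate Ho (heterozygotes/called fish) and MAF (minor copies/twice the called fish). Treat Ho below 0.2 as monomorphic, making every minor-allele call an error. Above 0.8, homozygous fry and heterozygous parents are errors. In between, count homozygous parents when MAF exceeds 0.37, and otherwise count minor homozygotes and inconsistent parents.

Adjust cutoffs until both callers yield equally many intermediate-Ho calls, then compare each class separately, especially the monomorphic one.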